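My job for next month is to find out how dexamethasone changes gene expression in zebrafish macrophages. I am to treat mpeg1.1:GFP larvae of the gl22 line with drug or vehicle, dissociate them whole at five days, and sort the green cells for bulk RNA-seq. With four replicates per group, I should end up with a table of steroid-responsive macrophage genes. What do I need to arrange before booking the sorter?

The catch is that GFP is my only criterion, and I am starting from whole five-day larvae. That gate collects macrophages along with cells bearing neutrophil, metaphocyte, dendritic-like and NK-like markers, and unidentified cells expressing skin and collagen genes. All their RNA would go into my table under the name "macrophage". If dexamethasone shifts the proportions, I could report regulation of a gene that never changed in any cell. I have no settled figure for the unwanted share, so I need a pilot before making libraries.

First, I'll fix my purity target at 95% and order HCR in situ probes. I want *mfap4* in one color for macrophages. In another I'll pool *mpx* for neutrophils, *cldnh* for metaphocytes, *hepacam2* for dendritic-like cells, *eomesa* and *gata3* for NK-like cells, and *col1a2* for the skin/collagen group. Each probe must work in intact larvae.

Next, I'll put sorted cells from drug and vehicle groups on separate slides and stain them, with a no-probe slide for background. My purity estimate is the number carrying only *mfap4* divided by all cells counted. If both groups reach the target, I can proceed.

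If either misses, my first move is to cross in a red *mfap4* reporter and collect live, double-positive singlets, excluding neutrophils with a third color if I can. I should ask about those fish now. It is unsettled whether this improves purity or drops some macrophage subsets, so I'll repeat the counts and look for macrophages stranded in the GFP-only fraction.

Once a sort passes, I'll hold its gates constant across all replicates and watch the same markers in the finished libraries.

I'll order bulk macrophage libraries only if both groups pass. Otherwise I'll use single-cell RNA-seq, identify macrophages by their markers, and confirm the cells of interest by HCR.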